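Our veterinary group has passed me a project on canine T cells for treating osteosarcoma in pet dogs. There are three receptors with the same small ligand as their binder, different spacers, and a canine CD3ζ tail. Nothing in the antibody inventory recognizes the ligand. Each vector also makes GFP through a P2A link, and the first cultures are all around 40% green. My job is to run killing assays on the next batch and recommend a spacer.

With the GFP percentages so close, it is tempting to plate equal numbers of green cells and rank the killing. However, GFP only shows me that the cassette is being translated. Any one of these receptors could be nearly absent from perfectly green cells, and I would blame its spacer for poor target engagement. I have no estimate of that risk in dog cells, so each construct needs a direct check first.

All three share CD3ζ, which gives me something to blot. I need an antibody to its cytoplasmic region that recognizes the canine protein. The endogenous band near 16 kDa in untransduced cells will help confirm that.

Around day five, I will record GFP fractions and lyse roughly five million washed cells per construct, plus untransduced cells from the same dog. A proven CAR and GFP-free versions would be useful controls if I can get them. I will load equal protein on a reducing gel and try the antibody near 0.2 µg/mL. Since GAPDH may migrate beside a small receptor, I will detect it with another host species in another channel.

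Each CAR should appear only in its transduced lane, at about 0.11 kDa per residue with some extra for sugars. A band far above that might be receptor still joined to GFP. I will divide each unsaturated CAR signal by GAPDH and then by the green fraction. That gives a rough measure of total receptor per transduced cell, with no established pass mark and no proof of surface display.

If the three are comparable, I can even out the GFP fractions with untransduced cells and count green cells as effectors. If they differ widely, I will label the ranking confounded. A faint or absent CAR beside good endogenous CD3ζ is an expression failure that plating more cells will not fix. In that case I will sequence the plasmid and test the receptor without GFP. If expression and killing recover, I will compare all three in one verified format.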